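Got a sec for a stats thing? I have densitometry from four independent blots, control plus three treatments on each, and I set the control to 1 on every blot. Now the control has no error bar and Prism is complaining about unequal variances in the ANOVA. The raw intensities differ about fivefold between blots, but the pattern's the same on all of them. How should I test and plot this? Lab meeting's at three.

Run a repeated measures one-way ANOVA on the logs of the intensities, with blot as the matching factor. Use values corrected for loading, from before you set control to 1. That step removed the control's variance, whereas logs plus matching handle the fivefold differences between blots properly.

In Prism, make a Column table with one row per blot and four condition columns. Transform with Y=log(Y), then choose one-way ANOVA with each row as matched data, and Dunnett's test against control. With only four blots, I'd assume sphericity unless one treatment is clearly noisier. Raise 10 to the power of each difference and its confidence limits to get fold changes, checking that the subtraction runs treatment minus control.

For the slide, keep your normalized values. Show all four points per treatment on a log axis, with the geometric mean and 95% confidence interval, and a dashed line at 1. The control needs no error bar because it's the reference. Your caption can read: "Fold change relative to control on the same blot, n = 4; repeated measures ANOVA on log intensities with Dunnett's test."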